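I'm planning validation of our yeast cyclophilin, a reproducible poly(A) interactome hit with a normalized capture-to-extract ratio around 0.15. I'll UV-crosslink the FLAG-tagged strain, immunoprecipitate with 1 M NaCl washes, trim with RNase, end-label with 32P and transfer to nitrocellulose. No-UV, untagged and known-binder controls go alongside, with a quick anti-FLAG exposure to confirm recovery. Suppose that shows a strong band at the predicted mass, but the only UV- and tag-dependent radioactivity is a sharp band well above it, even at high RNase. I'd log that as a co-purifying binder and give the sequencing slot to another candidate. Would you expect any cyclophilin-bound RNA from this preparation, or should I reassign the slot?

Two images are being compared here, and they see different populations. A quick anti-FLAG exposure shows the abundant form of the protein. The 32P shows only molecules crosslinked to RNA, with far greater sensitivity. A form making up one percent of the cyclophilin could be invisible on the first and supply all the signal on the second.

Is such a form plausible? A capture-to-extract ratio of 0.15 isn't a bound fraction, but it is compatible with either weak binding overall or binding by a small subpopulation. Peptide-based identification would also credit cyclophilin whether or not it carried ubiquitin, SUMO or another covalent attachment. A modified minority that binds RNA would therefore explain both the reproducible hit and the high band.

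The UV and tag dependence argue against direct protein phosphorylation and bead background, respectively. Incompletely trimmed RNA should usually smear and move down with more RNase, so a persistent sharp band points towards extra protein mass. That could certainly be a co-purifying binder, which would also depend on UV and the tag. Washing in 1 M NaCl makes a partner less likely, although hydrophobic contacts can survive it. None of the controls distinguishes that partner from a heavier form of cyclophilin itself.

What separates them is whether the radioactivity is covalently joined to the tagged chain. A longer FLAG exposure might reveal a matching band, but comigration wouldn't establish that link. I would instead heat the labelled eluate in 1% SDS with reductant, dilute it into conditions the antibody tolerates, and recapture with anti-FLAG, reading recovery on the usual blot.

This preparation could well contain cyclophilin-bound RNA, so I would hold the slot for that one experiment. If the upper radioactive band is recaptured, keep the slot and sequence RNA from that region of the membrane. If cyclophilin is recovered but the radioactivity stays in the supernatant, log a co-purifying binder and reassign it.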